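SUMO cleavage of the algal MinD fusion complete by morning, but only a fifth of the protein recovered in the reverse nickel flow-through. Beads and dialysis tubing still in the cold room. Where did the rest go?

It's probably on the beads, or it precipitated once SUMO came off. Rinse the tubing and spin the rinse, then wash the beads with 40 mM imidazole followed by 300 mM. Run these beside boiled beads, the digest and the flow-through, loading equivalent proportions.

MinD in the 40 mM wash was trapped or weakly bound, so pool it and include that much imidazole next time. If it needs 300 mM, separate it from His-SUMO by gel filtration.

MinD in the tubing pellet, or only on boiled beads, has precipitated and is rarely worth rescuing. Next time, cleave for a few hours below 1 mg/ml with 300 mM NaCl, 10% glycerol, 2 mM magnesium and 0.2 mM ADP. Failing that, delete any C-terminal amphipathic helix, provided you don't need membrane binding.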